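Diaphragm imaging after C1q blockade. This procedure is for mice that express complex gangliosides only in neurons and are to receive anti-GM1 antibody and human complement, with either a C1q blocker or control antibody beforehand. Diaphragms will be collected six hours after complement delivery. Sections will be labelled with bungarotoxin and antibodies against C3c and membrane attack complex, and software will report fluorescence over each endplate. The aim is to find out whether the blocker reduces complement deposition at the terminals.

Use staining intensity as usual. Signal measurement can mislead in these mice when the target is neurofilament, which often fragments but still stains at six hours and needs scoring by shape. The targets here are C3c and membrane attack complex. The question is how much has been deposited, and intensity separates protected from unprotected animals for both markers.

1. Code the slides and stain all groups together. Coding keeps expectations out of field selection, and shared batches stop day-to-day variation from resembling a treatment effect.
2. Include sections without primary antibody and tissue from uninjured mice. These establish nonspecific fluorescence and the baseline for each marker.
3. Set exposure on a brightly stained control section, below saturation, and hold it constant for that marker. Clipped pixels would understate heavy deposition and shrink the difference between groups.
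4. Select and outline endplates using bungarotoxin alone. Choosing them in a complement channel would leave out the terminals with little deposit, which are the ones a successful blocker produces. Sample a similar number from every mouse, across several sections.
5. Measure mean intensity within each outline and subtract nearby background, separately for each marker. Apply one rule to all images so that the values remain comparable.
6. Average the corrected values within each mouse. Endplates from one diaphragm share a treatment and a history, so the animal is the replicate.
7. Confirm that anti-GM1 exposure is similar between groups. Less antibody could mean less complement deposition even with an ineffective blocker.
8. Plot every animal's value, and look at breathing records alongside if they are available. This shows both the spread and how deposition relates to function.

Compare the per-mouse intensities between groups, and report the difference with its confidence interval as the blocker's effect on complement deposition.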